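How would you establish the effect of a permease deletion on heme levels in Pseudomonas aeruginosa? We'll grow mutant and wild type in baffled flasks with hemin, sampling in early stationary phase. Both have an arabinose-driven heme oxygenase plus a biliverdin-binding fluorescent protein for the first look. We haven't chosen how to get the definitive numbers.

Your reporter takes part in the metabolism it watches, and such tools needn't affect healthy and mutant cells alike. In engineered heart tissue, a calcium-binding sensor slightly weakens normal muscle but strengthens a calcium-regulation mutant, probably by reducing stress, and so hides much of the defect.

With your oxygenase, the distortion can go as far as making a heme-rich mutant look heme-poor, although nobody knows how commonly. It can survive both chemical confirmation and omission of arabinose, possibly because the promoter leaks.

An uninduced culture therefore won't serve as your sensor-free control. Grow both genotypes three ways in parallel: induced, uninduced and with empty vector. Keep hemin and sampling time matched, and measure heme per unit biomass by pyridine hemochrome. Take your definitive ratio from the empty-vector pair, and confirm it by porphyrin fluorescence with an unheated blank subtracted.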